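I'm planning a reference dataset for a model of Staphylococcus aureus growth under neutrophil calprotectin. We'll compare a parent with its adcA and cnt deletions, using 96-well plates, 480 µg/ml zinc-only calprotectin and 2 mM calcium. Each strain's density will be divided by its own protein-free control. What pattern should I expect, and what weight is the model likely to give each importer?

Most people would worry that the deletions simply grow less well to begin with, but your protein-free controls account for that.

I'd look instead at the use of a partly disabled protein to represent the whole one. Taking away a binding activity returns its targets to the medium. If they affect one of two overlapping pathways, the apparent division of labour changes.

Your variant returns manganese and iron, which probably impede zinc capture through Cnt's metallophore, staphylopine. Expect the cnt deletion to be sensitive, as it also is to native protein. Expect the adcA deletion to fall behind too, by an amount you'd have to measure in your strain. With wild-type protein at that dose, however, it can keep pace with the parent. Your model would therefore probably give AdcA too much weight.

Zinc-only calprotectin is a separate metal environment, so fit the weights to data from wild-type protein. Run a series from no inhibition to strong inhibition of the parent, and calculate 1 − R(mutant)/R(parent) at each dose, where R is your blank-corrected ratio. Include an adcA cnt double mutant before assigning AdcA a weight of zero: if it grows worse than either single mutant, the model needs overlapping importers.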